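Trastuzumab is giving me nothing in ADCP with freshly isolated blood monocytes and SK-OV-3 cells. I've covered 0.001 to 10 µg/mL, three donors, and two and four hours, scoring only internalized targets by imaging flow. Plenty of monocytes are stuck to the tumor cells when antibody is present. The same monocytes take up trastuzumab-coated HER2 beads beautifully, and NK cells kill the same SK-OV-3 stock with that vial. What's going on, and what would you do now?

Most likely, SK-OV-3 cells are too large for fresh monocytes to swallow. Beads are much smaller, and NK killing needs only contact. Your controls and conjugates show that recognition works, so the monocytes are probably nibbling membrane (trogocytosis), which your scoring excludes.

I'd switch to macrophages grown for six to seven days in 50 ng/mL M-CSF. Use two per freshly detached target, with 1 µg/mL trastuzumab for four hours in low-attachment plates. Run SK-BR-3 alongside as a positive control.

CD47 inhibition may also contribute, so include an Fc-silent CD47 blocker, with and without trastuzumab. Rescue would implicate that brake.

First, though, check your existing images for small target-derived specks inside monocytes, remembering that cytoplasmic dyes can miss nibbling. If you must keep monocytes, measure membrane transfer and overnight target survival, or try a smaller HER2-transfected suspension line, though even these can be too large. The size limit isn't firm, so check by running antibody-coated primary T cells alongside.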